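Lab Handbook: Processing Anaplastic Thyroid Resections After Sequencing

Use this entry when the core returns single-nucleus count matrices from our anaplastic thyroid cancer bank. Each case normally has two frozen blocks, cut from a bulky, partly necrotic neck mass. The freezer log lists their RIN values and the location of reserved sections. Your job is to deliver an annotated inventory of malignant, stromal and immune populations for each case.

1. **Set the mitochondrial ceiling to about 50%.** The percentage is 100 × mitochondrial UMIs / total UMIs. Cell death in the patient can raise it, so the familiar 5% may eliminate most of a block, malignant cells included.
2. **Record what 5%, 10% and 20% would exclude.** Our ceiling has little validation, and this shows how much the choice matters.
3. **Clean the matrix before applying the ceiling.** Ambient correction, doublet removal and adjustable floors of 500 UMIs and 300 genes catch ordinary artifacts.
4. **Cluster after SCTransform, regressing out mitochondrial percentage.** This reduces its influence, although a mitochondria-rich cluster may survive.
5. **Subcluster that group separately.** Lineage, proliferation and inferred copy number can reveal overlooked cancer cells.
6. **Consult the tissue.** A RIN of 7 or more makes degradation less likely. Cleaved caspase-3 and a sharply demarcated mitochondrial signal in spatial transcriptomics count for more because both bypass isolation.
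7. **Keep corroborated populations.** Delete low-complexity clusters without lineages, and tighten filtering if the signal follows bad preparations, since both suggest damage.
8. **Deliver inventories with and without the mitochondria-rich nuclei.** Readers can then see which conclusions depend on them.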